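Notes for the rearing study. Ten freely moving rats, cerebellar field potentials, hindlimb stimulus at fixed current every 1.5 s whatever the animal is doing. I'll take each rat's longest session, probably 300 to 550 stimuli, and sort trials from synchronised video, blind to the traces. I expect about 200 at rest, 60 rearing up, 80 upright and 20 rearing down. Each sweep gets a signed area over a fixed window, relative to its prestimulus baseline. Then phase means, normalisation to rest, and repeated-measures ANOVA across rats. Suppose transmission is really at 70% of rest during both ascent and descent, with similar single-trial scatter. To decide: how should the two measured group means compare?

If the analysis were to show a false difference between ascent and descent, the obvious suspect would be the 60 trials against 20, which blind sorting does nothing to balance. Trial count biases measures such as the peak or rectified area of an averaged waveform, because residual noise adds to them and is greater with fewer sweeps. A signed area over a fixed window is linear, however, so zero-mean noise cancels in expectation and the mean is unbiased at either count. Both phases are also divided by the same resting mean, which is well estimated from about 200 trials.

What changes is precision. The descent mean will have about 1.7 times the standard error of the ascent mean. As a rough illustration, single-trial scatter of 40% of the resting response gives errors of about 5 percentage points for ascent and 9 for descent within a rat. Across ten rats these become about 1.6 and 2.8 points, or a little over 3 for their difference, before any real variation between animals.

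A second route would be something tied to the movement itself, such as slow baseline drift or a posture-dependent change in stimulus effectiveness. To separate these two means, it would have to differ between ascent and descent consistently across rats. The two movements pass through broadly similar postures, and prestimulus subtraction removes offsets, leaving only drift over a brief window. Nothing given suggests a directional effect large enough to matter, although a shared postural effect could shift both values relative to rest.

The two group means should therefore be about equal, each near 0.70 of rest, with descent somewhat noisier and a chance gap of a few percentage points in either direction. There is no need to discard trials to equalise counts. The unequal precision warrants a sphericity correction in the ANOVA, but it will not make either phase systematically larger.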